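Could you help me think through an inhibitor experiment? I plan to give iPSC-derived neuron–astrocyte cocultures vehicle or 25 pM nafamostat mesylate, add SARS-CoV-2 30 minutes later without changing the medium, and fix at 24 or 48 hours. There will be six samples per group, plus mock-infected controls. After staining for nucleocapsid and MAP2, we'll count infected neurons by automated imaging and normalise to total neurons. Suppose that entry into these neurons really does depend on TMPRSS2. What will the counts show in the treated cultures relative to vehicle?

Let's start with where nafamostat's reputation comes from. It blocks SARS-CoV-2 entry in TMPRSS2-rich airway cells such as Calu-3, and that result relies on two things: the virus must use the surface protease route, and enough drug must be present to disable most of the enzyme. We've granted our neurons the first, so we need to check the second.

In those airway cells, half-maximal inhibition takes roughly 1 to 10 nM, sometimes more. We have 25 pM, or 0.025 nM, which is about 40 to 400 times lower. A simple dose-response curve then gives us, roughly, a reduction of a few percent at most. Even against purified TMPRSS2, half-maximal inhibition generally needs a few tenths of a nanomolar or more.

Could our cultures be much more sensitive? Neurons probably have little TMPRSS2, and nafamostat acylates the active site, so inhibition can build with time. But having less enzyme doesn't make each molecule react faster, and we allow only 30 minutes before the virus arrives. We would need a sensitivity gain of around a hundredfold to halve infection, which is unlikely. Leaving the drug in won't rescue us either, because nafamostat is a hydrolysable ester and its concentration will fall over 24 to 48 hours.

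So we should expect about the same percentage of nucleocapsid-positive neurons as with vehicle at both times, even though entry depends on TMPRSS2. That would be a false negative caused by underdosing. Let's first check whether 25 pM was a slip for 25 nM or 25 µM, then run a series from about 1 nM to 25 µM, with viability measurements and Calu-3 cells to confirm that the stock works. At adequate doses we should see a clear fall, although assigning it specifically to TMPRSS2 would need a knockdown or knockout, since nafamostat inhibits other serine proteases too.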